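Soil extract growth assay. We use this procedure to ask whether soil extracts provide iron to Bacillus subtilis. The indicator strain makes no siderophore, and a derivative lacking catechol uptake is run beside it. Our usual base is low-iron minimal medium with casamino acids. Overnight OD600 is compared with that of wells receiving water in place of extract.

1. Grow both washed strains without extract, with and without casamino acids. The digest can contain catechol-like iron carriers that feed only the indicator, even in water controls. Evidence comes from staphylococci, so Bacillus needs checking.
2. Duplicate each condition with 20 µM FeCl₃, because rescue distinguishes iron starvation from other defects.
3. If the digest creates a gap that iron closes, complement the mutant to confirm transporter involvement.
4. Omit an implicated digest, since background growth hides extract activity. Cover auxotrophies with purified amino acids and repeat these checks.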